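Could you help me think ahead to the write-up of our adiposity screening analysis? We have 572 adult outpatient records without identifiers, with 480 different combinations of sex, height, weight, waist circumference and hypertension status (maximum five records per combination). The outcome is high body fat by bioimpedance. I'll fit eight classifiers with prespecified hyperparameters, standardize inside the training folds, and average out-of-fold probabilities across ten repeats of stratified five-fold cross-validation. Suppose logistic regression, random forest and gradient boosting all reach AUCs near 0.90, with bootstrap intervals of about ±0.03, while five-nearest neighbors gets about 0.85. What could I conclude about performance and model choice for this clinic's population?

The repeated profiles deserve a look, because a record in a validation fold can have a twin in training. You have 92 records beyond the 480 distinct combinations, so about 20–32% of records share a profile. Some may be repeat visits, while others will be different people with the same rounded measurements, which isn't leakage.

To overturn your result, memorization would have to supply much of that 0.90. Logistic regression with five predictors and about 460 training records has almost no capacity to memorize individuals, yet it matches the ensembles. Strong discrimination is also expected, since weight, height and waist track body fat closely. The flexible models might benefit a little from twins, but removing that benefit would only strengthen the case for logistic regression. Keeping matching profiles in the same fold makes an easy sensitivity analysis, and I'd expect the logistic AUC to barely move.

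The nearest-neighbor deficit needs modest wording. Five neighbors give coarse, noisy probabilities, so 0.85 describes that particular setting. Judge the gap with a paired bootstrap of the AUC difference, since overlapping individual intervals won't settle it.

You could conclude that these routine measurements discriminate bioimpedance-defined high body fat well in this clinic, with an internally validated AUC of about 0.90 (roughly 0.87–0.93). The ensembles show no evident advantage, and five-nearest neighbors appears somewhat worse. I'd choose logistic regression for its simplicity and report its calibration, sensitivity and specificity at your intended screening threshold. Use elsewhere would need external validation.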